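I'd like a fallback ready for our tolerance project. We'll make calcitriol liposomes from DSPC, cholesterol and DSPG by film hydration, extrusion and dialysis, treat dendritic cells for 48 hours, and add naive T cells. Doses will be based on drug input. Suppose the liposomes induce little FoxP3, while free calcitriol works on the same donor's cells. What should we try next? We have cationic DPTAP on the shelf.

An unresponsive donor would be ruled out by the free drug working. The unverified link is between what enters your formulation and what emerges. When a carrier's interior won't accept a compound, processing clears the compound away, and adjusting the carrier's surface only changes how an almost empty particle reaches the cell.

DPTAP would be that kind of adjustment. You could spend another coculture on it, fail again, and abandon liposomes without ever having delivered the intended dose.

Change the main phospholipid instead. DSPC formulations like yours retain about 2% of the calcitriol with either DSPG or DPTAP, probably because the saturated chains leave it little room. Replacing DSPC with unsaturated DOPC brings that to about 60%, although size and zeta potential hardly move. Plan on about 145 µM from 100 µg ending in 1 mL, and get the actual value by reversed-phase chromatography. Then repeat with a measured 2.5 µM, the level needed for clear FoxP3 induction, alongside empty liposomes at the same lipid dose.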